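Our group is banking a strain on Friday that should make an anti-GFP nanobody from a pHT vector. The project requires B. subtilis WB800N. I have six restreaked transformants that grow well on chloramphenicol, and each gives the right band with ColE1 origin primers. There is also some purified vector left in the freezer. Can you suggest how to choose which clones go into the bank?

Extract the plasmid from each clone and look at it on a gel. Incubate cells in 1 mg/mL lysozyme at 37 °C for 30 minutes, miniprep, and load uncut and digested DNA alongside your purified vector and identically processed untransformed WB800N. Bank only clones with free plasmid and the full digest pattern, both missing from the host.

Your present results cannot decide this. The WB800N chromosome already holds pBR322-derived DNA, including the ColE1 origin, bla, and portions of tetA and cat. It supplies your PCR band and lets the vector confer resistance through recombination alone.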